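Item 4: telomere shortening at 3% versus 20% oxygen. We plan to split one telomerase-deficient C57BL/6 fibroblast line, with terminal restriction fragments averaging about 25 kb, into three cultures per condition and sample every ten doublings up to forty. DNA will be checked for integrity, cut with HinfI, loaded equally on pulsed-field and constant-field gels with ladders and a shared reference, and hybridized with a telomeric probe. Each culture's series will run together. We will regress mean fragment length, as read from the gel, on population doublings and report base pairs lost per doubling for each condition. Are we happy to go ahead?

Without telomerase, a loss of roughly 50 to 100 base pairs per doubling would remove 2 to 4 kb over forty doublings. Against a starting length of 25 kb, that would be hard to read on a constant-field gel alone, where long fragments compress. Pulsed-field electrophoresis resolves this range well, however, and it is already in the plan. Running each culture's series together keeps gel differences out of its slope, while the ladders and shared reference allow comparison between gels.

Degradation could imitate shortening, and uneven loading could shift the apparent centre of a smear, but the integrity check and equal loading address both. HinfI leaves some subtelomeric DNA on each fragment. Because all six cultures come from one line, that contribution is essentially a shared constant, affecting the intercept rather than the rate. Longer telomeres also bind more probe, which weights the signal upwards, but the same measurement applies in both conditions and is unlikely to manufacture a difference between them.

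On the biological side, mouse fibroblasts often grow more slowly at 20% oxygen, and regressing on doublings accounts for the different pace. Early arrest would be a greater concern with fresh primary cells than with an established line. Telomerase cannot mask the loss here. Recombination or takeover by a clone remains possible in any long culture, but five time points in three separate cultures give a reasonable chance of seeing it as a jump or a discordant trajectory, and nothing stated makes it likely enough to warrant advance screening. Three cultures per condition may leave a very small oxygen effect unresolved, which the spread of their slopes will show.

The expected shortening lies within the reach of the pulsed-field gels, and the design supports a rate in base pairs per doubling for this line at each oxygen level. We are happy to go ahead as written.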